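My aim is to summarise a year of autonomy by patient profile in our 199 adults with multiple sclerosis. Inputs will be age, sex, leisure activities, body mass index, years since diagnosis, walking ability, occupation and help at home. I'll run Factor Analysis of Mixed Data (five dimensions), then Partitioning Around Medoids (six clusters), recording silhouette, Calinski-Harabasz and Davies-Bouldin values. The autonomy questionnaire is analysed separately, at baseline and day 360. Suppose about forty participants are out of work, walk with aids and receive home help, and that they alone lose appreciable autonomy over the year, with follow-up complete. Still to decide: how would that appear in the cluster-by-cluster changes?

Let's start with what the clustering sees. Autonomy is not an input, so we recover the declining group only if its baseline profile stands out. Here about a fifth of the sample shares three characteristics: being out of work, using walking aids and receiving help. Factor Analysis of Mixed Data gives prominence to variables that move together, so we expect a strong disability axis, probably reinforced by age and disease duration. Losing that axis when we keep five dimensions is unlikely.

Could Partitioning Around Medoids still dilute the group? Six clusters average about 33 people, but their sizes need not be equal, so forty can sit together. Sex or age might split them in two, and some similar but stable participants may join them. Splitting alone leaves the mean decline intact. Mixing reduces it proportionally: if thirty of forty cluster members decline, we see three quarters of the loss. To flatten the pattern, we would need these people scattered across most clusters, which is unlikely given three shared features.

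So we should see a clear fall in autonomy in one cluster, or possibly two, characterised by being out of work, aided walking and home help, with the others near zero change. The fall may be somewhat smaller than that of the forty themselves. The three indices describe separation on the inputs, so modest values would not undermine this result. We can report each cluster's mean paired change alongside how many of the forty it contains.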